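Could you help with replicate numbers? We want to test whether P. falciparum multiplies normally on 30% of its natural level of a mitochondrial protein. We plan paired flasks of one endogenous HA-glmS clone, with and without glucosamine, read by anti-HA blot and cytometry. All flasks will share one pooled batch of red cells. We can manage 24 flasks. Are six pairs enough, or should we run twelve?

Donor variation would usually be my first thought, but pooled blood takes it out of the comparison. More important is that every replicate repeats a contrast between two genetically altered cultures. Replication narrows random error, while any offset introduced by the alteration survives however often you repeat it.

Your untreated clone is standing in for the natural level. Were it 2.5-fold high, twelve pairs could give a very precise "30% remaining" in parasites that actually retain 75%. Unchanged growth would then persuade you that most of the protein is surplus.

An HA-glmS cassette can change expression before glucosamine is ever added. The mechanism is unsettled and the evidence narrow, so treat this as something to test at your locus. Spend the 24 flasks on the unmodified parent and three independent clones, if you can obtain two more, each with and without glucosamine, in three biological replicates. Follow growth for three cycles, and measure protein in stage-matched samples by native-protein antibody or targeted mass spectrometry. Add further replicates for a small growth effect only once the treated clones prove to be near 30% of the untreated parent.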